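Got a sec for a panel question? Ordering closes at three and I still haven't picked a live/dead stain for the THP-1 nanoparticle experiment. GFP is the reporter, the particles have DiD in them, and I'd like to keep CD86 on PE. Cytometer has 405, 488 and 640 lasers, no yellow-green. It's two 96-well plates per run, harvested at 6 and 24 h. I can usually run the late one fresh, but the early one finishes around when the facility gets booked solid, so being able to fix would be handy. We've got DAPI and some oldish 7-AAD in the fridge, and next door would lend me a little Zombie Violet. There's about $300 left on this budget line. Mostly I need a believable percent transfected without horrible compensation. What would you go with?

Go with Zombie Violet. It's fixable and runs off the 405 laser, with little spillover into GFP, PE or DiD. Borrow some to titrate and order your own vial today, plus a small Annexin V/propidium iodide (PI) kit if the budget stretches. LIVE/DEAD Fixable Violet is just as good if it arrives sooner. DAPI only suits unfixed samples, and 7-AAD fixes poorly and overlaps with PE and DiD.

Wash in protein-free PBS and stain for 15 to 20 minutes at room temperature in the dark, trying 1:500 and 1:1,000. Wash with serum-containing buffer, Fc block because THP-1 cells bind antibodies readily, and stain CD86. Wash, fix in 1 to 2% methanol-free formaldehyde for 15 minutes, wash again and store dark at 4°C to run the next day. Avoid alcohol and detergent, which disturb GFP and DiD.

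Fix both time points the same way, since fixation can dim GFP and shift autofluorescence. Your main compensation will be GFP into PE, which is manageable with a bright GFP-only control made without DiD. Also prepare PE and DiD single stains, a mix of live and heat-killed cells for Zombie, and a PE fluorescence-minus-one control.

For a believable percentage, set the GFP gate on live singlets treated with DiD particles carrying no GFP mRNA, fixed alongside your samples. Lipid particles can create damaged, barely expressing cells with low forward scatter, which fixable dyes may partly miss. Zombie may be fine in THP-1, but check once at both times against Annexin V/PI in calcium-containing buffer, using unfixed wells given particles without DiD or GFP mRNA. Exclude any damaged population from the live gate and report its frequency.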